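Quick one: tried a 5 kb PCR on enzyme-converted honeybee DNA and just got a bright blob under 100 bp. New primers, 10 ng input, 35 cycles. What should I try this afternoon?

That blob is almost certainly primer dimer, so I'd try an annealing gradient with more template and less primer. First check that your polymerase tolerates uracil, because ordinary proofreading enzymes stall on converted DNA. Q5U or a hot-start Taq-based long-range mix validated for uracil would suit. Also check that both primers match the same converted strand and have no complementary 3′ ends.

Use 30 to 50 ng of template, 0.2 µM of each primer and 35 cycles, with six annealing temperatures spanning about 50 to 62°C. Converted honeybee DNA is extremely AT-rich, so extend at 62 to 65°C for 6 to 8 minutes, and leave out DMSO and GC enhancer. Alongside, run a water blank and a 300 to 500 bp converted-DNA amplicon, ideally a proven one. The long program may finish this evening, so run the short control separately for an earlier answer.

If the short product fails too, suspect the polymerase or DNA lost during conversion cleanup. If it works but 5 kb doesn't, suspect the new primers or fragmented template. Check that the unconverted DNA runs well above 10 kb and that the conversion protocol included no shearing. If primers and template check out, try replacing half the dCTP with 5-methyl-dCTP, which can help long enzyme-converted templates amplify. The benefit is uncertain for fully converted DNA at 5 kb, so run a standard reaction alongside.

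A faint 5 kb band can be rescued with 15 to 20 nested cycles. If there's still nothing, redesign primers at 28 to 35 bases in relatively G-rich stretches, or use overlapping 1 to 2 kb amplicons.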